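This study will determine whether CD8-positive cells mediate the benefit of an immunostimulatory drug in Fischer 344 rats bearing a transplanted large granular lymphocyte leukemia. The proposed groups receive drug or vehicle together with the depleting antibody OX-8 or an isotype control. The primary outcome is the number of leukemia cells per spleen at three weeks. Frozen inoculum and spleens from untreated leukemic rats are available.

The analysis depends first on whether OX-8 binds the leukemia. These tumors can express CD8, and direct killing could offset lost immune control despite verified host depletion.

Before enrollment, inoculum and recovered leukemia cells will be stained with OX-8, excluding host lymphocytes. Staining will include Fc blocking, a viability dye, an isotype and normal splenocytes.

If both samples are negative, the proposed groups will proceed. Benefit will equal mean log burden with vehicle minus that with drug. The CD8 contribution will equal benefit under isotype minus benefit under OX-8, provided depleted vehicle controls remain well above the detection limit.

If either sample is positive, that subtraction cannot be trusted. We will substitute a CD8 knockout leukemia after confirming preserved growth, preserved drug response and no direct antibody effect. Should editing prove impractical, we will validate lymphocyte transfers with and without CD8 cells, giving recipients no OX-8.

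Unchanged or greater benefit under depletion will be reported as inconclusive unless direct action has been excluded.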